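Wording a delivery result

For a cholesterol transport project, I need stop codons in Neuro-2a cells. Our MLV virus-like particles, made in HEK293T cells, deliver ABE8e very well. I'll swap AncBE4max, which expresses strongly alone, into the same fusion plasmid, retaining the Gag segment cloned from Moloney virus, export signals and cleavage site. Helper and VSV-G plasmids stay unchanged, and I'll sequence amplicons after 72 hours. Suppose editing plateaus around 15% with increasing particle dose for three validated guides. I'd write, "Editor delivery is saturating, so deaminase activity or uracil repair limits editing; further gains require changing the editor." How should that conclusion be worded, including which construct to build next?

We should separate the particles we add from the editor that reaches a nucleus. A plateau tells us that more of this preparation stops helping. If uptake or tolerance reaches its limit while each particle carries little editor, we get the same curve with a perfectly capable deaminase. Three validated guides make a bad target unlikely, but they all share the packaging construct.

Our ABE8e result shows that the helper, envelope and Neuro-2a entry route work. However, ABE8e is so fast that it can succeed with modest loading. Uracil excision really could hold back a brief pulse of cytosine editor, but AncBE4max brings its own glycosylase inhibitors, so underloading would weaken that protection too.

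Does strong expression alone reassure us about loading? It shows that the editor's coding sequence works, but the fusion is a different transcript. Our Gag is native viral sequence, which carries potential splice donors, and a new downstream cargo can supply acceptors that ABE8e lacked. Splicing between them would remove part of the fusion before translation, and protein export signals would do nothing to prevent it. Meanwhile, the helper would keep making particles, so an ordinary yield could conceal mostly empty ones.

We haven't shown that this happens, and the larger cargo could also package or be cleaved poorly. Still, synonymous recoding of Gag addresses the transcript risk while preserving the protein, whereas changing deaminase could carry the same fault forward.

We should write, "Editing plateaued near 15% with increasing particle dose; inadequate editor loading remains possible, so the limiting step is unresolved." Next, build unchanged AncBE4max fused to codon-optimised Gag with predicted splice sites removed. Compare it with the original by Cas9 immunoblot of producer cells and capsid-matched particles. We can be sure the draft overclaims, though splicing is only a plausible risk.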